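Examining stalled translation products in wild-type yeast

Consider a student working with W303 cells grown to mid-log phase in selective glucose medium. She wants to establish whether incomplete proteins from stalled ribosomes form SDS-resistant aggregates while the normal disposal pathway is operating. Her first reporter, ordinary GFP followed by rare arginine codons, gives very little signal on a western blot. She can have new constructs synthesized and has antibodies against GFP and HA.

The ligase Ltn1 ubiquitylates stalled chains on lysines, leading to their destruction. Removing these residues favours addition of aggregation-promoting alanine-threonine (CAT) tails by Rqc2. It is tempting simply to mutate the existing reporter. However, lysine-free GFP accumulates poorly and, with an arginine stall, yields tails but no visible aggregates in plain extracts. The essential choice is a carrier that remains abundant without lysines.

1. Start with an HA-tagged Protein A ZZ domain. Convert every lysine to arginine using yeast-preferred codons to avoid additional stalls. Exclude lysines from the tag and junctions.
2. Add a self-cleaving hammerhead ribozyme and in-frame GFP, with no intervening stop. Ribosomes stall at the cut end, which lacks a lysine-encoding poly(A) tail.
3. Prepare four constructs, with and without lysines, each with and without a stop before the ribozyme.
4. Examine the stop controls first. Their carrier-sized bands should be similar. A much fainter lysine-free band calls the carrier into question.
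5. Clear lysates at about 1,000 g for five minutes, since aggregates sediment at 16,000 g. Boil in SDS, transfer the whole gel with its stack, and probe for HA.
6. Score two regions separately. The lysine-free stalled chain should give little sharp monomer, a tailed smear just above that position, and a much slower aggregate smear. Its lysine-containing counterpart should be largely degraded. A discrete full-length fusion comes from uncleaved mRNA and is not an aggregate.
7. Verify that deleting RQC2 eliminates both smears, and establish aggregation in untreated cells before trying to reduce it.

If only tails appear, try proteasome inhibition with immunoprecipitation, recognizing that this perturbs proteostasis. Inhibition alone is no substitute for removing lysines.

Support for this design is qualitative. It differs from the GFP reporter in both carrier and stall trigger, and neither's individual contribution is established. Preserve the combination and pilot any modification.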